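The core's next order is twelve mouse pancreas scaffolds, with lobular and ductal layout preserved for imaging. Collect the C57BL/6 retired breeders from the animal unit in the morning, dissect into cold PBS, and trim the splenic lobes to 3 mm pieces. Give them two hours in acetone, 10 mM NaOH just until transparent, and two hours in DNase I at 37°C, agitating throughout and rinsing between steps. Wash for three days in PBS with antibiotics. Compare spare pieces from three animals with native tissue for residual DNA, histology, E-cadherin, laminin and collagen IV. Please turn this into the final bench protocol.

Retired breeders will probably have fatty pancreata, but acetone and small pieces should cope with that. The alkali could damage basement membrane, though 10 mM with a visual stopping point is fairly mild, and laminin and collagen IV staining will show any loss. Transparency doesn't prove that cells are gone, but DNA and E-cadherin already cover that.

What bothers me is the tissue's own enzymes. Acetone strips the membranes from zymogen granules while leaving many proteins able to function on rehydration. I can't count on brief, dilute NaOH to destroy them all, especially in the centre of a piece. The DNase step then supplies two warm hours near neutral pH with calcium, which also suits trypsin activation, and ordinary DNase I can bring protease contamination of its own. With so little connective tissue holding mouse lobules together, the pieces could soften or fall apart there or during the long wash. I'm unsure how much activity will survive, but the final histology would reveal it only after all twelve were spent. EDTA would disable the DNase, so serine protease inhibition and cold make more sense.

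I'll therefore add soybean trypsin inhibitor at 0.1 mg/mL plus fresh 0.5 mM AEBSF, and keep everything except the digestion at 4°C. Each animal gets dissected immediately after culling into cold PBS with inhibitors, and its splenic lobe trimmed to 3 mm pieces. With gentle agitation throughout and inhibitor-containing PBS rinses between steps, the pieces get two hours in acetone, then 10 mM NaOH just until transparent. Once the rinses are neutral, they get two hours at 37°C in DNase I with magnesium, calcium and inhibitors. They then wash for three days in PBS with antibiotics and inhibitors, changed daily, before I compare the spares from three animals with native tissue as planned.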